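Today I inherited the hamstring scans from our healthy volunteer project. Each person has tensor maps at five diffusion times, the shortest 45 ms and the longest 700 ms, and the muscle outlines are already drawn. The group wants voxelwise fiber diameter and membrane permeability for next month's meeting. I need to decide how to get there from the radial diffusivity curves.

Single voxels won't support three free parameters in the random permeable barrier model, so my main decision is where to fix D0. Borrowing axial diffusivity would be easy, but it probably overshoots, leaving me with fibers that look too narrow and too leaky.

I'll first fit each person's muscle-averaged radial curve freely. Dividing those D0 values by mean axial diffusivity past 50 ms gives me a cohort factor, presumably near 0.9, to apply to each axial mean. That expectation has no histology behind it, so I'll use my own factor and retain the free fits for comparison.

Next I'll hold τ to 350–750 ms if the regional estimates agree, and let ζ span 0.1–3. Each voxel gets the median best match across 100 random dictionaries, each containing 1,000 curves with independent, realistic noise. Diameter follows as 2√(D0·τ)/ζ.

Even random parameters look anatomical, so I'll plot random draws beside my histograms. I'll also move D0 by ±10% and watch for τ collecting at a bound. The group needs to hear that permeability, √(D0/(4τ)), will mostly echo my settings.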